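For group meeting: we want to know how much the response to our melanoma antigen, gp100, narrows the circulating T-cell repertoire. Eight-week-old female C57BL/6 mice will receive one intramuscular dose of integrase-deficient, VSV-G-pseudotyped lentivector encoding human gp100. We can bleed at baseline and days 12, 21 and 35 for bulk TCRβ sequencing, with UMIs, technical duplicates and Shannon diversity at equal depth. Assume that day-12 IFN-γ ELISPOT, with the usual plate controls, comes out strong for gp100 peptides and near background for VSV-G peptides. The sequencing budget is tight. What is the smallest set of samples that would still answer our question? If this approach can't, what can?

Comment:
Our cheapest option would be baseline and day 12 from the same mice, so let's see what a fall in diversity between them would mean. UMIs and equal depth handle most amplification and sampling bias, provided the bleeds supply comparable T-cell numbers, and duplicates show the remaining noise. Twelve days of ageing should barely matter in young adults. Human gp100 is partly foreign to a mouse, but it is our chosen antigen, so that only limits what we can say about self-tolerance.

The harder issue is whose clones are expanding. Shannon diversity counts every expansion regardless of specificity, and the quiet VSV-G wells tempt us to assign them all to gp100. Yet the particles also deliver Gag and Pol proteins, which disabling integrase does not remove. Assuming the usual production in human 293T cells, the preparation carries human cell proteins too, and possibly bovine serum proteins. All are foreign to our mice, and none was on the ELISPOT plate. Strong gp100 spots show that the response exists, but cannot tell us its share of the narrowing.

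Would days 21 and 35 separate these contributions? Probably not, because responses to cargo and carrier would contract over overlapping periods. Sorting gp100 tetramer-positive cells would identify some relevant clones, but only for the epitopes we chose. We need mice that receive everything except gp100, and with randomised, age-matched inbred animals, that comparison can also replace the baseline. We lose some precision without pairing, but halve the sequencing.

So we'll sequence day 12 only, from six mice given the gp100 vector and six given an antigen-free vector, produced in parallel and matched for particle dose by p24. That makes twelve samples, or 24 libraries with duplicates. The difference between arms, with its confidence interval, estimates the narrowing due to including gp100 near the expected peak. Six per arm is a judgement and could miss a subtle effect, but we can be quite sure that the control arm buys more than extra time points would.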